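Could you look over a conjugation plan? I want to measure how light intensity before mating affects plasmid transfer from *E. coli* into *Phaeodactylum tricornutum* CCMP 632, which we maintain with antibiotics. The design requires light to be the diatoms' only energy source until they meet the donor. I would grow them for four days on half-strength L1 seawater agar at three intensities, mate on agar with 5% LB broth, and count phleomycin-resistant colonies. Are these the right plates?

Yes, they are. When the aim is simply to get many clones, I advise adding 5% LB to the growth plates too. In antibiotic-maintained CCMP 632, four days on that medium more than doubles both the cell harvest and the colonies per cell, so omitting it is normally wasteful.

Your design, however, requires strictly photosynthetic growth before mating. LB supplies organic nutrients, so adding it would break the condition you want to study. Plain agar is the correct choice, and a comparison of media would not change that.

Grow the three groups at 18°C with the same 14-hour light period. Bring each to 5 × 10⁸ cells/mL so that differences in growth do not alter the number of cells mated. Mix 200 µL of each with 200 µL from one concentrated donor batch, and incubate on your LB-containing mating plates for 90 minutes at 30°C in the dark. Give all groups two days of recovery under identical light, then select equal portions on LB-free phleomycin agar. Pour the growth plates plain, as you planned.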